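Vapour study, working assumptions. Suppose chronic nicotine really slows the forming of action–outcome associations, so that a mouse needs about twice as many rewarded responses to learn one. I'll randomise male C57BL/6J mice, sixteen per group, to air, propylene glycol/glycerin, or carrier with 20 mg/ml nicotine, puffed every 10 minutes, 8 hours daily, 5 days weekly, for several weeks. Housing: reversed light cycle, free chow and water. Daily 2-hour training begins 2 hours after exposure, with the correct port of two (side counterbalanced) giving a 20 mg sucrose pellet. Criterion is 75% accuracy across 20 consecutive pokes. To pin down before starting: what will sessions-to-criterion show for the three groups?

Training starts two hours after exposure, when mice will have cleared nearly all their nicotine, so early withdrawal or altered appetite could make sucrose less appealing. Would that change the expected ordering? Sessions to criterion are roughly the rewards needed divided by the rewards earned per session. We are assuming that nicotine doubles the first quantity. Weaker interest would reduce the second, widening a real gap. To erase it, nicotine mice would have to earn about twice as many pellets per session, which is unlikely with all groups freely fed and offered the same palatable reward. The pellet counts will also give rewards to criterion directly, so a lower response rate need not be mistaken for the learning deficit.

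Air and carrier groups should be similar, assuming that the carrier is inert, and the nicotine group should take longest. At similar earning rates, expect roughly twice as many sessions, for example six if controls need three. Counting whole sessions and occasional lucky runs will blur the exact ratio, particularly if controls finish on the first day.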